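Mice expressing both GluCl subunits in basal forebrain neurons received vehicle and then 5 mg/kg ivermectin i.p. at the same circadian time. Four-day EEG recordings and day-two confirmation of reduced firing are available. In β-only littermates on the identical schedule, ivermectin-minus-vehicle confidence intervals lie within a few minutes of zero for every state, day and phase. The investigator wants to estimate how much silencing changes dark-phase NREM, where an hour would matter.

Write a mouse's NREM time after vehicle as V = B + e₁, where B is its usual amount and e₁ is noise. After ivermectin, I = B + S + D + e₂, where S comes from silencing and D from the drug acting independently of GluCl.

Subtracting removes B, so the mean of I − V estimates S + D. Adding mice reduces noise but never removes D.

That matters at 10 mg/kg, where ivermectin itself can raise waking and lower NREM and REM, imitating the loss of sleep-promoting activity. At 2.5 mg/kg, S may vanish too. These boundaries rest on little evidence, so local measurements decide.

Here, the littermates have no functional channel, making their S zero. Their change therefore measures D, which is at most a few minutes against an hour of interest. Hence the mean of I − V is approximately S, and the usual paired reading holds.

For each night, calculate the mean difference and its interval, mean ± t × SD/√n, using the SD of the n paired differences. The accompanying group × treatment interaction will give essentially the same estimate.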